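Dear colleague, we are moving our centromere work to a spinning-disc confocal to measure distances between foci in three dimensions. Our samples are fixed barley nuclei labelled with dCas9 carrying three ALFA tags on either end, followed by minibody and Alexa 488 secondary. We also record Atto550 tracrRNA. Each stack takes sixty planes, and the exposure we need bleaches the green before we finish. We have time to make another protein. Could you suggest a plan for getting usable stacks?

Rebuild the protein with six ALFA tags on either end, keeping a histidine tag at the very C terminus. With your antibody pair, signal tracks tag count almost proportionally from three to twelve, so expect roughly double the brightness. That should let you shorten exposures, whereas turning up the laser on your present probe would only hasten bleaching.

Stop at six per end. Twelve per end produces poorer labelling and more background, and totals between twelve and twenty-four remain untested. Separate the copies with five-residue glycine-serine linkers, but don't rely on short spacers to rescue the old construct, as their effect is not measurable.

Support for this design is limited, so verify the gain on your confocal. Stain with old and new proteins at the same concentration, include a no-guide control, and image 25 to 50 nuclei each with identical settings. Subtract the nuclear background outside foci from each channel, then divide green focal intensity by red. Check unnormalised intensities as well, since poor binding can leave the ratio looking good. Then reduce exposure until a full stack survives.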